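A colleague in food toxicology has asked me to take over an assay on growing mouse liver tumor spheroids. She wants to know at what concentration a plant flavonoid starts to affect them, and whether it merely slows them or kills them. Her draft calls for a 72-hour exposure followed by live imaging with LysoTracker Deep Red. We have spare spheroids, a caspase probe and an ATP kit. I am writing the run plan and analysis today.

The main decision is which direction counts as an effect. I could look for increased fluorescence as a sign of lysosomal stress, but I might then pass over the active concentrations. Deep Red gathers in a spheroid's living exterior. Slower growth leaves less of that tissue, with only a small increase in mean brightness, and killing removes more. I will treat total fluorescence as a provisional viability measure and expect it to fall, possibly well before anything looks dead.

I will seed so that spheroids stay below about 450 µm, since bigger ones can develop apoptotic centers unaided. On dosing day, I will measure ATP in spare wells and add the caspase-3/7 probe along with the flavonoid. At 72 hours I will add 20 nM Deep Red, watch uptake, and settle on one reading time, probably near eight hours.

From each image I need total fluorescence, mean fluorescence, area and roundness, calculated as perimeter²/(4π × area). If area grows while that index rises above one, I should suspect that the spheroid is falling apart.

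After dividing by vehicle, I will fit a decreasing curve. A shallow step followed by a deep one would suggest separate growth inhibition and killing, and each step gets an EC50 halfway between its own top and bottom.

Next I will measure ATP in the imaged wells. The concentration at which it equals the dosing-day value gives my tentative boundary between slowing and killing. Small, intact spheroids with preserved brightness and little caspase would support arrest, while dim, caspase-positive ones would support death.

The evidence behind this reading is limited to a little work in prostate cancer cells. Mouse liver cells could differ, and the flavonoid might act on lysosomes directly. I want the dye and ATP EC50 values within about twofold, and I will check for any early ATP step that the dye misses.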